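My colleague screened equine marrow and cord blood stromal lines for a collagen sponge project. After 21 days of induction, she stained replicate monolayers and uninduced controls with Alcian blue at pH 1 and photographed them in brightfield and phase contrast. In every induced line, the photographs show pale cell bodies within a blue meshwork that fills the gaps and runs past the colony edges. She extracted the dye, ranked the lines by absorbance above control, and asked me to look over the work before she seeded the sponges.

Her ranking is a reasonable basis for going ahead. Extraction misleads when some lines hold the stain inside their cells, because those lines can yield as much dye as good matrix producers and still build little cartilage in 3D. Her photographs show pale cells and blue surroundings in every line. The dye she extracted therefore came overwhelmingly from deposited matrix, which is what she meant to measure.

I would keep her procedure and finish it as follows.

1. File the photographs with the readings. They were taken before extraction and are now the only record of where the dye lay.
2. Check in the bench record that all wells had the same staining, washes, extraction volume and extraction time, so that their absorbances are comparable.
3. Subtract the reagent blank and make sure that the readings fall within the reader's linear range. Dilute and reread any that are too high, allowing for the dilution.
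4. For each line, calculate mean induced absorbance minus mean uninduced absorbance. Pass the lines that exceed their own controls reproducibly.
5. Rank the passing lines by that difference, treating gaps within replicate scatter as ties. Do not break a tie by growth rate, since fast proliferation does not show that a line will make cartilage.
6. Seed the leading lines into sponges. If there is room, add one rejected line to see whether the screen separated good from poor.
7. After 28 days, assess safranin O staining and type II collagen protein, and check for type I collagen and mineralisation. Any monolayer screen needs this confirmation, because depositing matrix on plastic does not guarantee hyaline-like tissue in a scaffold.

She has no need to repeat the plates or replace her absorbances with field-by-field scores. I told her to seed the sponges from her existing shortlist.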